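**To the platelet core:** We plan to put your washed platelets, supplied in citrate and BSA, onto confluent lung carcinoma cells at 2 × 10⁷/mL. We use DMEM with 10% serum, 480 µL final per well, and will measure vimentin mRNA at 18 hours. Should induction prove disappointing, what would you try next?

**Reply:** We'd examine what happens once our buffer is diluted away. Anything kept dormant by its storage solution can wake too soon in another, and a wasted stimulus looks just like an indifferent target.

Your DMEM contains roughly 1.8 mM calcium, which probably permits platelet activation before any tumor cell is reached. That can lower induction enough to make you abandon a responsive line.

Try EGTA before removing serum, ordering more platelets or using thrombin, which bypasses triggering by the tumor. Adding 9.6 µL of 100 mM stock just before the platelets gives 2 mM, approximately matching the calcium. This can improve induction, but exceeding 3 mM can virtually wipe it out. The evidence covers only one line, so also test 0, 1, 1.5, 2.5 and 3.5 mM. Take the best dose that spares attachment, baseline expression and the response to TGF-β.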